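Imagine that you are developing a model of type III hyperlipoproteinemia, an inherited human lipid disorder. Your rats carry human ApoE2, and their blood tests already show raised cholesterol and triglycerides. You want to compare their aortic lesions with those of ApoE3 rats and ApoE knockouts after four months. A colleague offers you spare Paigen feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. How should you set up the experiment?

Keep these animals on chow, or use a milder diet only after testing survival in both the ApoE2 rats and the knockouts. Rich feed is tempting because rats resist plaque. But these two lines clear lipoproteins badly, and your colleague's recipe seems to overwhelm them. Every knockout may be dead in two weeks, apparently from waterlogged lungs. ApoE2 rats can succumb on a similar timescale with fat emboli. Meanwhile, wild-type and ApoE3 animals carry on for months, and you cannot count on weight loss to warn you.

So, if chow gives too little disease, try a lower-fat or cholate-free formula in a few rats of each vulnerable line for at least four weeks. Watch breathing and activity morning and evening. Measure lipids beforehand, around day five and weekly. Stop the feed if they keep rising steeply, and euthanize any rat laboring to breathe. Edema or emboli at necropsy rule that diet out.

The evidence is narrow, other laboratories' findings are mixed, and nobody has established a safe fat level. Check your own animals.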